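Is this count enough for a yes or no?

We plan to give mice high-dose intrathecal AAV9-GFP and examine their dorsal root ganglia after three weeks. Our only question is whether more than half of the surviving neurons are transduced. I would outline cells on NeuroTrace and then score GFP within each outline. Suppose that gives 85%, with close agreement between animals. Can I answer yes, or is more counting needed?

Answer yes, and use the count as it is.

There is a known way for this measurement to come out low. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some of the intensely fluorescent neurons have no NeuroTrace signal, so they are passed over during outlining. That deserves a search outside the outlines when a higher percentage could change the conclusion, as it might for a value just under a cutoff.

You are asking only whether the value exceeds half, and 85% already does. Every overlooked green neuron would add one to the top of the fraction and one to the bottom, which can only raise it. Finding such cells could never turn your yes into a no.

Some neurons are also replaced by satellite glial nodules after this treatment. That would matter for a claim about the original population or the health of the ganglion, but your question concerns the survivors.

Divide GFP-positive outlines by total outlines for each mouse, name the counting method, and report that most surviving neurons are transduced.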